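A behavioural scientist would assume that spotless bedding gives the fairest test of a mouse pup's approach to its mother. Yet pups may mostly freeze on it, probably because nothing smells familiar. With some home bedding mixed in, they can show what they are able to do.

I also read that steroid-treated zebrafish larvae can have intact-looking muscle until warmth sets them swimming and fibres detach. Resting fish probably pull too gently to expose the weakness. The mechanisms differ, but both simplified tests omit what brings a property out.

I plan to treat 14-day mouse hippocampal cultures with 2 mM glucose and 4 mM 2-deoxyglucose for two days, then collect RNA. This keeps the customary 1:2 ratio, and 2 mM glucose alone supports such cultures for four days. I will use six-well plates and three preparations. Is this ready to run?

Not yet. My evidence for the glucose level comes from cells with no inhibitor, my equivalent of resting larvae. The pups lack a helpful cue, whereas my test lacks a burden, so here I would overestimate health and could end up profiling dying neurons.

The ratio won't protect me. At 1:2, death increases as absolute glucose falls, despite the smaller inhibitor dose, perhaps because residual flux becomes too low. I'll start at 10/20 mM, which can spare survival, and count propidium iodide-positive nuclei against glucose-matched mannitol controls beyond two days. I'll also confirm inhibition in that mixture by looking for lower NADH/NAD+ at two hours.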